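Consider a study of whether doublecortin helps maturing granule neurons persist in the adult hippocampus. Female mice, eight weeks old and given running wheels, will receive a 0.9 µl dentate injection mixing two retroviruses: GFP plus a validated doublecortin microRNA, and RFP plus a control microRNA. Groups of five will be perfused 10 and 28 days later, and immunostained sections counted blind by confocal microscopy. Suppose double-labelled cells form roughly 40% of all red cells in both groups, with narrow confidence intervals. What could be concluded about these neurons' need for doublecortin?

A dividing progenitor takes up one or both retroviruses around the time of injection. Over the following days its daughters express the microRNA, just as doublecortin would normally rise. They then extend dendrites and compete for synaptic input during the second and third weeks, when many young neurons die. Red-only neighbours experience the same injection, running and fixation, so the double-labelled fraction tracks relative survival regardless of injection efficiency.

Knockdown cells could die before day 10, leaving both counts equally depleted. To conceal a need for doublecortin during maturation, however, that loss would have to finish by day 10 and then spare the remaining cells throughout the period when they normally express abundant doublecortin and face selection. That is unlikely, and a 40% share shows that plenty reach the first count. Continuing loss would be visible: halving their relative survival would lower the fraction from 40% to 25%.

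A cell might also retain enough protein to manage. With a validated microRNA and days for it to act, outright failure is unlikely, although partial knockdown is not complete absence. Doublecortin staining is most informative at day 10, since control cells are naturally losing it by day 28.

The supported conclusion is that these neurons do not need normal doublecortin levels to persist between days 10 and 28 in running young female mice. Survival before day 10, longer-term persistence and neuronal function lie outside that conclusion.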